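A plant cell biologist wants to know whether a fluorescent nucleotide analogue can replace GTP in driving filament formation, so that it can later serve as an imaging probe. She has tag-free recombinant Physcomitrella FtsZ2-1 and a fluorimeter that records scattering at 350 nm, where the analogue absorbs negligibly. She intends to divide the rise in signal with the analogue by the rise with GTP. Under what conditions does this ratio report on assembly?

Run both reactions in sodium-free 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, starting with 7.5 µM protein and 5 mM nucleotide at 25 °C. The reason follows from the sources of the signal.

Total protein is divided among soluble subunits, filaments and aggregates:

C = M + F + A.

Subunits scatter little, so, approximately,

ΔS = fΔF + aΔA,

where f and a depend on particle size and shape. The rise reports filaments only if ΔA is negligible. Any existing aggregate also reduces the protein available to assemble.

Neutral buffers borrowed from Arabidopsis work or modelled on the stroma violate these requirements, because this moss protein aggregates in them. Extra KCl also increases A. Baseline subtraction cannot recover the lost subunits, so A must be kept small through high pH and modest salt. Glycerol stabilizes the protein, and titrating with KOH avoids inhibitory sodium.

The solubility evidence is only qualitative, so verify that ΔS stays near zero without nucleotide. Then compare filaments by negative staining, since f cancels from the ratio only if their structures are similar.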